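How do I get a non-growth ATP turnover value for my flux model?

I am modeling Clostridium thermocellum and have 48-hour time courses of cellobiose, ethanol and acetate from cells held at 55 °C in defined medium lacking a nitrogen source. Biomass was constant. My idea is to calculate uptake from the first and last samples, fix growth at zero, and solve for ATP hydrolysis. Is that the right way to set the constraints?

Fermentation in nitrogen-deprived C. thermocellum stalls after around 24 hours, with something like half the cellobiose unused, perhaps because ammonium activates enzymes that make pyruvate. Your endpoints would average active and stalled periods, understating the ATP turnover that non-growing cells can sustain.

I would collect new constraints under sulfur limitation. Retain urea, drop sodium sulfate, use chlorides for other bulk sulfate salts, and reduce cysteine to 0.01 g/L. Suspend anaerobically washed cells in well-deoxygenated medium at OD600 0.6 to 0.7. Exclude the initial doubling from your fit.

Set the model's uptake from cellobiose actually fermented, meaning moles consumed less half the moles of glucose released, divided by cell mass and time. Otherwise you credit released glucose with glycolytic ATP. Constrain lactate too, and run a sugar-free bottle to measure products from glycogen.

Solve each interval separately, because rates decay quickly at your temperature, and label the estimates as sulfur-limited. Support for this recipe is narrow, so check that your second-day samples show rising products at a steady OD.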